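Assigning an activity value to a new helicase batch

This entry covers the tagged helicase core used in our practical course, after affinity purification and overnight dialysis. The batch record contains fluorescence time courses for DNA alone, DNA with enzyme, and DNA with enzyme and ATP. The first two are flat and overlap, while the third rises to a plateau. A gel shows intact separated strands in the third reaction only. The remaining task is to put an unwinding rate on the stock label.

A core that unwinds before ATP is added may contain co-purified nucleotide, and needs an A260/A280 comparison, longer dialysis and a retest. Here, enzyme without ATP is indistinguishable from DNA alone. Nothing in the stock is driving unwinding by itself, so use the standard calculation without extra dialysis.

1. Subtract the trace for enzyme without ATP from that of the complete reaction. This removes background fluorescence and, because that control is inactive, discards no real activity.

2. Convert the signal to fraction unwound using a fully separated standard in the same buffer, corrected for background. Raw fluorescence units vary between instruments.

3. Fit the early linear region and multiply its slope by the starting duplex concentration. Later points understate the rate as substrate runs out and strands reanneal.

4. Repeat with independent enzyme dilutions. These reveal pipetting error and show whether rate scales with protein concentration.

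5. Record the rate together with temperature and the enzyme, DNA and ATP concentrations. The next batch can be compared only under matching conditions.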